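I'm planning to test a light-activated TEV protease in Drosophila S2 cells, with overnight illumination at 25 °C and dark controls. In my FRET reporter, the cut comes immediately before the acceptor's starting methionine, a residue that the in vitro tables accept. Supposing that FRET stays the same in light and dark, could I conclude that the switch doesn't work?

You would be judging one system by another's standard, and an inherited standard can make something sound look broken. Healthy mice can seem impaired when a faster calcium indicator is held to its predecessor's larger peaks.

Your standard comes from purified substrates, so it may overpredict cutting and lead you to discard a working switch.

In mammalian cells, a site bordering a folded domain can stay largely intact overnight, probably because access is limited. Methionine after the cut can then all but stop cleavage. I suspect the same in fly cells, so check with ordinary TEV protease first. Build a second reporter with glycine after the cut and a charged spacer of about ten residues before the acceptor. Compare both at one subsaturating dose, and test your switch only on a reporter whose FRET ordinary TEV can drive near zero.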